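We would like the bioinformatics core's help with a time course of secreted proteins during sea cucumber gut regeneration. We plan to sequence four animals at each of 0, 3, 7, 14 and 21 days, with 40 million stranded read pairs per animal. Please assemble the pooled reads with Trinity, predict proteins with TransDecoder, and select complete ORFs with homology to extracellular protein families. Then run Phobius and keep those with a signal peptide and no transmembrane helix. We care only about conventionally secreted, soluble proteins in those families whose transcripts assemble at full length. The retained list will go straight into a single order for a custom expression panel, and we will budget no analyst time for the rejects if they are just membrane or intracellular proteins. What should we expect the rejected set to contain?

The natural expectation is that your rejects will be membrane and intracellular proteins. Many should be, because extracellular domains such as EGF, lectin and immunoglobulin domains also occur in receptors, and some families have cytosolic members. What matters for your budget is whether a protein you want could land among them.

Truncated transcripts and unconventional secretion could both cause rejection, but you have excluded those from your interests. A signal peptide can also be mistaken for a membrane helix, although Phobius models the two together and usually separates them when given the correct N-terminus.

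That N-terminus is not guaranteed, however. TransDecoder's "complete" means that an ORF has a start and a stop, not that the start is the one the animal uses. It favors long ORFs, and its start refinement is imperfect. If a full-length transcript has an unused, in-frame ATG upstream with no intervening stop, the predicted protein can gain a false extension. The real signal peptide then sits internally, where Phobius may miss it or call it a transmembrane helix. Either result rejects the protein, while its family homology remains intact. Deeper sequencing would not fix this, and a single panel order would make the omission permanent.

You should therefore expect mostly real membrane and intracellular proteins, probably mixed with a minority of the soluble secreted proteins you want. I am fairly confident that the risk merits a little analyst time, but cannot estimate the fraction from this design.

Please budget for one rescue pass before ordering. We would take rejects with no helix or only one near the N-terminus, rerun Phobius from each early downstream methionine, and inspect those that become clean secreted predictions. We would restore only those whose new start agrees with secreted homologs, since trimming can also make a true membrane anchor resemble a signal peptide.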